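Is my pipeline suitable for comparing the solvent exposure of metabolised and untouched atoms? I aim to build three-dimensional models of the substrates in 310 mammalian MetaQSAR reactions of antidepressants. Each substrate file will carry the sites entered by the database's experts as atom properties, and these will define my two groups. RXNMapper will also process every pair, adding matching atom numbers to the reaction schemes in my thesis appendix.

Keep your pipeline and calculate the exposures as planned. The experts' entries decide which group each atom joins, so the mapping program has no influence on your comparison.

Trouble arises when people have only the two structures and deduce the site from whichever atoms appear to change. Done with RXNMapper on MetaQSAR, that recovers the exact expert answer for roughly one reaction in two. LocalMapper gets two in three, as does aligning the largest shared fragment, known as the maximum common substructure. Adding chemical labelling rules to that alignment, as AutoSOM does, takes agreement above nine in ten. For unannotated MetaQSAR pairs, that would be my recommendation.

You already hold the answers that all those tools are trying to recover. Even a wrong atom pairing would affect only the numbering in an appendix scheme, leaving both the substrate's geometry and its marked sites untouched.

Compute the accessible surface area of each atom, split the atoms by the expert annotation, and compare the two groups.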